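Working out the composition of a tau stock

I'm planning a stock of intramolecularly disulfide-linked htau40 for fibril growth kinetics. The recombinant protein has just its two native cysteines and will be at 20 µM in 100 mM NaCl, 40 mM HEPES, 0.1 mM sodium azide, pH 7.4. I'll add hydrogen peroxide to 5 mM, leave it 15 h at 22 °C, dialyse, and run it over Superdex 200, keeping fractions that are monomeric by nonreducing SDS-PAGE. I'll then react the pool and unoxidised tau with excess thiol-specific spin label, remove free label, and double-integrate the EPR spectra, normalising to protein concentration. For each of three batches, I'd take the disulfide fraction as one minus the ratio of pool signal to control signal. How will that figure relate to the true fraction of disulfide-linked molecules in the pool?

Let's follow the cysteines, since the label reports only whether they are still thiols. Peroxide first converts one to a sulfenic acid, probably within minutes. That can close onto its partner, join another tau molecule, or oxidise further to sulfinic or sulfonic acid. The last route matters because those products would stay monomeric, refuse the label and be counted as disulfide.

So we compare rates. Further oxidation, at roughly 1 to 100 per molar per second in 5 mM peroxide, takes seconds to minutes. The partner thiol is only 31 residues away on a flexible chain, at an effective concentration of roughly a millimolar, and should capture the sulfenic acid in a small fraction of a second. Closure should therefore win comfortably, and the resulting disulfide resists peroxide well enough that 15 hours adds little damage. Methionines will oxidise substantially, which could affect fibril kinetics, but they don't enter this count.

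Closure also outruns reaction with other chains at 20 µM. Dialysis then removes peroxide, and the column and gel exclude the few dimers. Those losses reduce yield, but we normalise to the protein recovered.

At labelling, leftover free label or a partly air-oxidised control would lower our figure. With little thiol in the pool, the control matters only slightly: losing a fifth of its signal turns a true 95% into about 94%.

We should therefore get a figure close to the true disulfide fraction, probably within a few percentage points, and expect that fraction to be high in all three batches.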